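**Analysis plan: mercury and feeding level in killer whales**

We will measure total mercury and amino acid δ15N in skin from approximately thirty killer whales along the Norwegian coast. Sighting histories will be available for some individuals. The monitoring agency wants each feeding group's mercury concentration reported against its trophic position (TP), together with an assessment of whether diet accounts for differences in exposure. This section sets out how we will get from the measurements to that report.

**Choice of equation.** We will settle TP before examining mercury. The conventional glutamic acid–phenylalanine equation underestimates it by about two levels in these whales' skin, and would attach a predator's mercury burden to a grazer's position. Our candidate is the proline equation, which gives plausible values in this material:

TP = 1 + (Pro − Phe − 3.1)/4.5

These constants will be used before any others are considered.

**Validation.** Performance differs between laboratories, and the equation can misrank species and, in killer whale teeth, dietary groups. We will therefore identify known fish-eaters and frequent mammal-eaters from the sighting histories. Each group's expected TP will be one plus the diet-weighted mean TP of its prey. Both the candidate and the conventional TP = 1 + (Glu − Phe − 3.4)/7.6 will be compared with the expected levels and order. Should only one group be available, agreement will count as support for level alone. We anticipate proline means within about half a level of expectations, which rest on assumed diets, with fish-eaters overestimated.

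**Uncertainty and scope.** We will propagate 3.1 ± 1.7‰ and 4.5 ± 2.2‰ into every result involving TP, expecting a standard deviation of about 1.5 levels near TP 4. No other species, populations or tissues will enter the comparison.

**Modest dietary differences.** TP does not separate fish-eaters from occasional mammal-eaters here, so differing mercury at similar TP will not be taken to exclude a dietary cause. As a first attempt to resolve those animals, we will cluster their multi-amino-acid profiles, using the clusters as predictors only if they agree with known diets. Threonine will not serve as a fallback, because it does not track diet in this skin.

**Decision rule.** If the proline equation matches level and order, mercury will be reported against its TP. If it matches only order, mercury will be reported against a relative index. If it misranks the groups, mercury will be reported by observed diet.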